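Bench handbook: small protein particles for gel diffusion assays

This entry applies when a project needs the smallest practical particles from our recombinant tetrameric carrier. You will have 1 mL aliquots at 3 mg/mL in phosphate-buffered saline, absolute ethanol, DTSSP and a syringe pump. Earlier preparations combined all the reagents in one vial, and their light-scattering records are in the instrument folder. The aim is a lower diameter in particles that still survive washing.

1. Withhold DTSSP while adding four volumes of ethanol. At this stage, more crosslinker can mean bigger particles, probably through bridging.
2. Centrifuge (15,000 × g, 15 minutes) and sonicate into 1 mL of amine-free buffer, so that assembly ends before fixation begins.
3. Stabilize the cores with 5 mM DTSSP for one hour at 4 °C.
4. Stop the reaction with 30 mM Tris for 15 minutes, then wash.
5. Check diameter and yield against a one-vial batch, because proteins may differ. If cores redissolve, add just enough DTSSP early to retain them.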